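**Scheduling cell bank renewal**

Under a STED super-resolution microscope, a scarce membrane protein appears as a few faint specks. That noise probably weakens its correlation with a membrane marker, so a rise in protein level can resemble a move onto the membrane. Any score with a second input can mislead in this way when samples differ in that input.

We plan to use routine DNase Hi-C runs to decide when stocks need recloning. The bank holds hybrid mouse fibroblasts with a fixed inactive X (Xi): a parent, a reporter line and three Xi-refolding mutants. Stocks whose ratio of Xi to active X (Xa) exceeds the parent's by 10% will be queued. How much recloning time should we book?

Book none until the ratio is defined, because these stocks differ in conformation and the assay counts contacts. A trait that adds counts will push its carriers over the threshold. Conformation probably acts here as protein level does in the microscope: pairs within the Xi inflate its abundance, and can do so more in mutants than in the parent. Balanced mutants could be queued repeatedly, since recloning preserves the edit.

1. Retain deduplicated pairs joining different chromosomes, with mapping quality of at least 30 at both ends. Exclude Xi–Xa pairs.
2. Assign each end by its own variants.
3. Normalize Xi/Xa to the same library's balanced autosomes, and drop the parental threshold.
4. Confirm departures beyond the autosomal spread by X-paint FISH, and book recloning for confirmed stocks.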